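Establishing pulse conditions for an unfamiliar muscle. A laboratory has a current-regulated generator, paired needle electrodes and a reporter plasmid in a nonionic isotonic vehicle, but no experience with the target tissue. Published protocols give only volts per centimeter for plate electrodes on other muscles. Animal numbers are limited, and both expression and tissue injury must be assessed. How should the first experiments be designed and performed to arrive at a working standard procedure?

Run a small current-ranging study with everything else fixed, and adopt the lowest current that gives adequate expression with acceptable injury. Published plate values are only a rough guide, because needles produce uneven fields and nonionic vehicle briefly raises local resistance.

First verify the output across a resistor. Use dye injections in fresh cadavers to settle volume, depth and electrode placement, with the needles fixed 3 to 5 mm apart around the injection site.

Under anesthesia and analgesia, place the electrodes, arm the generator, inject plasmid at 0.5 to 1 mg/mL and pulse immediately. The added resistance can fade within minutes, so waiting weakens the field at a set current and can reduce expression. The effect may differ with your muscle and needle gap, so check resistance with small test pulses in one control muscle before injection and at zero, one and five minutes.

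Eight 20 ms pulses at 1 Hz are a reasonable start. Using the resistance just after injection, choose three currents giving roughly 50, 100 and 200 V/cm. Randomize three or four muscles to each, using both sides where approved, and include DNA-only and pulsed-vehicle controls. Record delay, delivered current and voltage every time to catch inconsistent timing, poor contact or voltage limiting.

At about day seven, score reporter expression and injury blind on adjacent sections, looking for necrosis, infiltration and central nuclei. If expression is weak but the tissue is healthy, improve DNA spread without adding a wait, or raise the current. If injury accompanies all useful expression, shorten or reduce the pulses.

Confirm the best setting in a fresh group on another day, then write it up with the geometry, timing and acceptable voltage range.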